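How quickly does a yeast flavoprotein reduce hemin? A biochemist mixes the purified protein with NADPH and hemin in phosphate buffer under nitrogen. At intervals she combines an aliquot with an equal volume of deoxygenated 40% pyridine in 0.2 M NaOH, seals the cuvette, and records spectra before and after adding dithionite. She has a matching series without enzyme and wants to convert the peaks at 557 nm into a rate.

Corrected peak height is proportional to ferrous heme, so the first reading is kF, where F is the ferrous concentration. Dithionite reduces the total, T, giving kT. Hence percent reduced, 100F/T, equals 100 × first reading / second reading.

With intact yeast, 40% pyridine would inflate F, probably by liberating cellular reductants, and a brief 10% extraction would be needed. This protein is purified, so there are no cells to rupture. Her usual reagent is appropriate. She should plot percent reduced against time and subtract the enzyme-free slope.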